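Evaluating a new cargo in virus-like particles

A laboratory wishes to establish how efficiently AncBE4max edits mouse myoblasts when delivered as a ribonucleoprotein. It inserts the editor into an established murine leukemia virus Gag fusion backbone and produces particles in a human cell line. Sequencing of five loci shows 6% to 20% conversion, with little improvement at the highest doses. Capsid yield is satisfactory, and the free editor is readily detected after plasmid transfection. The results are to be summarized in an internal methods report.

These figures may understate the editor. Because Gag and cargo form one polypeptide, a native Gag coding sequence can restrict editor supply, while helper Gag-Pol continues to assemble particles. Neither good capsid yield nor a plateau demonstrates adequate loading.

The decisive step is to recode the fusion's Gag for the human producer cells without changing any amino acid. Retain the editor, tag, cleavage site, export and localization signals, and helper.

Prepare native and recoded particles in parallel, and assay editor and p30 by ELISA. Particle number is approximately 0.2 × p30 molecules / 1,800, assuming that 20% of p30 is in particles with 1,800 copies each. Compare editor per particle, obtain dose curves, and pair the results by locus at one matched dose.

Cargo can roughly double, with editing gains ranging from slight to severalfold. A joint rise identifies a supply limit. Unchanged cargo calls for checking fusion expression and the fusion-to-helper ratio. More cargo without more editing directs attention to guide loading, release, uracil repair and deamination. Benefits for other editors remain untested.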